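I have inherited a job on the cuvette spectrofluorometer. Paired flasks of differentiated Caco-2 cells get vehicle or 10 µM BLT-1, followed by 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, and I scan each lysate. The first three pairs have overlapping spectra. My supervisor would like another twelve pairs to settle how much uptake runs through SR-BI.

The NBD label is what catches my eye. With these cells and micelles, its signal stays near vehicle under BLT-1, even though 21-methylpyrenyl-cholesterol uptake falls by over 60%. Twelve more pairs would only sharpen a misleading null, so I need to change tracer.

First I'll offer each probe at 5 µM for three hours, in lipid mixtures with 2 or 5 mM taurocholate. The higher concentration should boost pyrene uptake roughly tenfold or more. A weak boost would suggest that a probe bypasses its carrier. I'll wash with 2 mM taurocholate, lyse in 0.5% SDS and read against lysate standards, at 330/400 nm for pyrene and 470/530 nm for NBD.

Then I'll pilot BLT-1 with both, letting pyrene's effect and variance set the flask count.

Can NBD be my passive control? Only after I check carriers, ezetimibe and SR-BI or NPC1L1 knockdown here. Labs disagree about it, and its uptake can drop with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages.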